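## Added KCl blurs an alkaline rescue screen

When you screen a cloned gene for K⁺/H⁺ antiport by rescue of alkaline growth, adding KCl can cost you a yes/no answer. In E. coli KNabc, which lacks nhaA, nhaB and chaA, the usual 87 mM KCl lets negative controls grow at pH 8.0. Cells carrying a K⁺/H⁺ antiporter still grow better, but only by degree. Raising the pH to 8.5 stops the negatives, but can also stop a real positive, which you would then wrongly discard.

Without added KCl, the negatives fail at pH 8.0 while the positives grow.

## Why KCl matters

One possible explanation is that the host's remaining antiporters protect it from alkali only when potassium is plentiful. Another is that KCl helps through osmolarity or ionic strength. Rescue without added KCl probably comes from the cloned antiporter using the potassium in tryptone and yeast extract.

## Screening at pH 8.0 without KCl

Use 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris at pH 8.0, with no added KCl or NaCl. Preculture without added KCl at pH 7.0 to an OD600 of 1.0, inoculate at 1%, and read after 24 hours at 37 °C. Expect growth versus no growth.

Run the empty vector, a known K⁺/H⁺ antiporter (RDD or UmpAB) and a Na⁺/H⁺ antiporter that does not carry K⁺ (Halomonas alkaliphila NhaD). All three should grow at pH 7.0, and only the K⁺ carrier at pH 8.0. If they do not separate, try adjusting the pH or KCl before screening.

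Growth of the sodium control alongside a failed empty vector means that rescue is not specific to potassium. Even when that control fails, a candidate with higher sodium affinity could be using trace Na⁺, so confirm hits by measuring antiport in everted vesicles with sodium-free KCl.

## Which hosts and transporters this covers

The clean separation holds in KNabc for the halophile antiporters RDD and UmpAB, both of which also carry Na⁺. Don't assume that it carries over to K⁺-only, low-affinity or weakly expressed antiporters, or that no growth rules out antiport. Check the controls first in another host or medium batch.

## When to keep the KCl

Medium with 87 mM KCl is fine for routine growth at pH 7.0–7.5. It also works at pH 8.0 when a graded comparison with the empty vector is enough. When you need a yes/no answer, omit the KCl and stay at pH 8.0 instead of raising the pH.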